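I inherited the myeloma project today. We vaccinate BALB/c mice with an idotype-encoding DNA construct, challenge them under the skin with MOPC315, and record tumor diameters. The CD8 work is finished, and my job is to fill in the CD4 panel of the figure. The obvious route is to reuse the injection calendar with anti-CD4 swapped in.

But would that antibody bind only host cells? MOPC315 reportedly expresses CD4 despite being a plasma cell tumor, so anti-CD4 could slow it and disguise lost protection. The evidence is thin, and regulatory T cell removal could also slow growth. I'll stain our own stock and tumor from untreated mice with the depleting clone first, gating out host lymphocytes. If either is positive, I'll make a CD4-knockout line and deplete only after confirming normal growth, preserved vaccine protection and no direct antibody effect. Meanwhile, the CD4 role stays undetermined.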